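When does a mutant deserve to be called dead? Immunologists have a version of the chaperone TAPBPR that cannot bind its folded client. Overexpress it, and it still helps that client reach the cell surface, probably by catching it before folding finishes.

Or take the secreted protein GDF15. Destroy its usual cutting site, and one cell line releases mature-sized protein anyway, possibly using a neighbouring site. The mechanisms differ, but each label holds only where it was tested.

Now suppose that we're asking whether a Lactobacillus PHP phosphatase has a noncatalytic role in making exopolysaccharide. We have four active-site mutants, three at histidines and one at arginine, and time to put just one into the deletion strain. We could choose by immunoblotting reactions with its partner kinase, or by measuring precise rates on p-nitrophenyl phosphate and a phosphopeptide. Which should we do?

We're about to award the same sort of label, and activity hidden in one setting can surface in another. If our mutant fails on small molecules but works on the kinase, rescue could have us announcing a noncatalytic role that doesn't exist.

In one PHP enzyme, losing a metal-binding histidine gives exactly that split between substrates. We don't know whether ours behaves likewise, so choose the blot. Give each mutant two hours with an equal mass of phosphorylated kinase, at a pH and metal concentration that suit wild type. Demand as much phosphotyrosine per kinase as you see without enzyme. If several pass, take the catalytic arginine mutant.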